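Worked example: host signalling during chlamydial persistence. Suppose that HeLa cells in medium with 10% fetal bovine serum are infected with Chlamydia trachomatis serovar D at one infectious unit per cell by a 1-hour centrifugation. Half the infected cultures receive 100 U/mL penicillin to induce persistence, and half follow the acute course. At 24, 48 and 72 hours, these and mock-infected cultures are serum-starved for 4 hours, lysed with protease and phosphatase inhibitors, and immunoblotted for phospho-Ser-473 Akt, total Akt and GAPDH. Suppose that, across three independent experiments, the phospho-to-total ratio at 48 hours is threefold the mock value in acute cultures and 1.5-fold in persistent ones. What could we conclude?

My first thought is that only the persistent cultures receive penicillin, so could the drug itself lower Akt phosphorylation? It would have to halve the ratio to explain the gap. Penicillin targets bacterial peptidoglycan synthesis, which HeLa cells lack, and 100 U/mL is the concentration routinely used in culture media, including for cells with robust Akt responses. A direct effect that large is implausible. A penicillin-treated mock would document this, but its absence doesn't undermine the reading.

Next I wonder whether the lysates contain comparable infections. At one infectious unit per cell, roughly 60% of cells should be infected, and both arms start from the same inoculation. By 48 hours, acute inclusions are mature and some may be rupturing, while penicillin-treated ones contain fewer, enlarged, nondividing bacteria. That difference in bacterial load and stage is part of the persistence model. For the infected fraction alone to explain the result, it would need to differ about fourfold, since the increases over mock are 2 and 0.5. That is unlikely so early in any second round of infection, and the phospho-to-total ratio corrects for simple cell loss.

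I would conclude that, at 48 hours and after serum withdrawal, acute infection raises Akt Ser-473 phosphorylation, and penicillin-induced persistence gives a weaker response, about half the acute level and modestly above mock. This is a culture average. It doesn't show whether persistent bacteria signal differently or simply supply less stimulus, nor whether other forms of persistence behave alike.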